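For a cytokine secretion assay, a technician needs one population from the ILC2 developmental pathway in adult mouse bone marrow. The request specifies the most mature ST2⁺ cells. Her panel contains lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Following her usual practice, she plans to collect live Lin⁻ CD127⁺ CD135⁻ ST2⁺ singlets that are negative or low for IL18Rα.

**Question 1. When does selecting low IL18Rα lose the intended cells?**

It does so when the target is the late committed precursor, which retains IL18Rα despite having reduced α4β7. That stage is sorted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, regardless of α4β7.

**Question 2. Does that concern apply here?**

It does not, because she needs the most mature ST2⁺ cells. IL18Rα loss follows ST2 acquisition and marks the maturation she wants.

**Question 3. How should she proceed?**

She should set her boundaries with fluorescence-minus-one controls and sort as planned.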